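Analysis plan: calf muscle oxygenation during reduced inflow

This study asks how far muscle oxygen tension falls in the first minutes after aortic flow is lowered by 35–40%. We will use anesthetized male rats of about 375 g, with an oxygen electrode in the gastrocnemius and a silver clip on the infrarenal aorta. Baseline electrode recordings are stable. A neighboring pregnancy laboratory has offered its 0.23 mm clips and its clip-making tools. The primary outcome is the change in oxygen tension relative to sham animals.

We will select the clip by measuring flow, beginning with a gap near 0.43 mm. The offered 0.23 mm clips are unsuitable because, despite their association with a 40% perfusion deficit, they acutely cut aortic flow by around 85% in pregnant rats of this size. Using them would probably turn this into a study of near occlusion.

The 0.43 mm estimate is old and may not hold in males, so we will also prepare 0.38 and 0.48 mm clips. Pilot rats will carry a transit-time probe between the clip site and the iliac bifurcation. Under constant anesthesia, we will average flow over ten minutes before placement and five minutes after it. Percentage restriction will be 100 × (1 − mean flow after / mean flow before).

Values above 40% will prompt a slightly wider gap, and values below 35% a slightly narrower one. Because the relationship is nonlinear, each new gap will be measured. The oxygen comparison will begin once the gap is fixed, and its results will be reported alongside the restriction achieved.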